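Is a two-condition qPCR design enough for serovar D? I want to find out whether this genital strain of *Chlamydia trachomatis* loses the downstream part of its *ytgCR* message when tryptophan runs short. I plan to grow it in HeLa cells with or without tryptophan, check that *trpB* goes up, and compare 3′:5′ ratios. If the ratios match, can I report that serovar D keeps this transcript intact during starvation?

Matching ratios would not support that claim, because the same design misses a real response in serovar L2. In L2, tryptophan-free medium raises *trpRBA* expression roughly a hundredfold yet fails to lower the *ytgCR* ratio. Indolmycin and interferon-gamma each bring that ratio down. A strong *trpB* signal shows that the bacteria sense a shortage, but it cannot show that conditions are sufficient for polarity, the downstream loss you are after.

Add a third set of wells containing tryptophan-free medium plus 120 µM indolmycin, which directly blocks charging of tryptophan tRNA. Keep all three sets in HeLa cells with identical timing. The L2 window of 8 to 28 hours after infection is a reasonable starting point, though whether serovar D behaves the same way remains an open question. Measure *trpB* and the ratio in the same RNA, with amplicons flanking the three consecutive tryptophan codons.

Should neither treatment lower the ratio, troubleshoot before reporting a negative. Should both lower it, carry on with medium alone. Should only the drug work, keep it in your design.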